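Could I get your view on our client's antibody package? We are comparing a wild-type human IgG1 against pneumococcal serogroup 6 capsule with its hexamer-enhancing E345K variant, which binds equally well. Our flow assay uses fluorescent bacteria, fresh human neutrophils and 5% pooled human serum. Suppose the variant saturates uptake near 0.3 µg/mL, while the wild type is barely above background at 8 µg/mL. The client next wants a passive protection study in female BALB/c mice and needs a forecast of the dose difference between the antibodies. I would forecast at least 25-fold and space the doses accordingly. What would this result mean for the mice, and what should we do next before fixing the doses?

The ratio of 8 to 0.3 is about 27, and because it compares a barely active concentration with a saturating one, the potency gap in this assay is probably larger still. The forecast depends on whether the cause of that gap also limits protection in a mouse.

Unequal capsule binding is excluded by the stated facts. Surface attachment could be scored as uptake, and pooled serum could contribute its own anticapsular antibody, but the low wild-type signal argues against a large shared background. The natural reading is that E345K improves C1q recruitment and C3 deposition, giving a real gain in opsonisation.

The stronger rival to a general potency advantage is that these conditions particularly handicap the wild type. With only 5% serum and neutrophils as the sole phagocyte, uptake may depend steeply on crossing a complement threshold. A mouse supplies undiluted plasma, along with liver and splenic macrophages whose Fc receptors bind human IgG1 well. The wild type could therefore protect at doses that look inert in the tube.

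The variant may also lose some of its advantage. Human IgG1 must now work through mouse complement, whose classical pathway activity is comparatively weak. The low terminal pathway activity of female mice matters less, since pneumococci are cleared by phagocytosis rather than lysis. Different antibody half-lives could shift the ratio, but nothing given predicts that. The main uncertainties thus favour a narrower gap, which doses staggered 25-fold could miss by placing every wild-type group on the protective plateau.

The variant will probably protect better, but by less than 25-fold; a few-fold difference is the best estimate, held with modest confidence. Before fixing doses, repeat the titration with mouse neutrophils and fresh female BALB/c serum to locate the active range. Then test both antibodies over the same broad series in roughly threefold steps, without a built-in offset.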